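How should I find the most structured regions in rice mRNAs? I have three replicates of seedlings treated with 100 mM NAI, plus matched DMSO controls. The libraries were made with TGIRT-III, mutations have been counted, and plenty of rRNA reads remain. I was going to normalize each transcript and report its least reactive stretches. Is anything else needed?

A list made that way could report open, A-rich stretches as highly structured. With NAI and TGIRT-III, adenine can show the smallest rise in mutation rate, despite being among the best responders in other SHAPE protocols. A single scale for all bases turns that shortfall into apparent pairing. Assume for now that A is weakest, leave C, G and U unranked, and test the assumption.

1. Retain positions covered by at least 1,000 reads in both the NAI and DMSO libraries. Calculate each increase as the NAI mutation rate minus the DMSO rate.
2. Before any normalization, plot cumulative distributions of treated and control rates for each base. Divide the mean increase at A by the mean increase at the other bases, and see whether your three replicates agree.
3. Map the rRNA reads onto the known structure and compare the four bases at accessible, unpaired sites. This is the decisive check, because pairing cannot explain weak adenines there.
4. Ask whether unpaired rRNA adenines still score above paired ones. If so, try normalizing each base separately. If not, give adenines no folding constraints, since scaling them up would only magnify noise. Keep either change only if it brings the rRNA prediction closer to the known structure.
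5. Rank 50-nucleotide windows instead of individual positions, and then rank them again without adenines. Averaging reduces noise but preserves composition bias, so be wary of any window that looks structured only when A is included.

The expectation of weak adenine rests on one protocol, which used first-strand buffer with betaine, and these corrections are untested precautions. There is no standard factor to multiply by. Your mutation rates also cannot tell you whether adenine is modified less or its adducts are read inefficiently. Do not assume the same ranking for other reagents, SuperScript II with manganese, or stop-based assays.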